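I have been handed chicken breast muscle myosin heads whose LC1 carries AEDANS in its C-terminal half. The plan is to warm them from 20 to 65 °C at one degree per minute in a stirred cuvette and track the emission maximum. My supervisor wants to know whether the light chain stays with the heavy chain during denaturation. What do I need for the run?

I should measure labelled LC1 by itself first, with unreacted dye removed. I'll compare it with unheated heads in the same buffer at the same temperature, then put it through the ramp. This chain emits roughly 5 nm bluer off the head, so calling a blue step burial would overlook possible release.

If my free chain is bluer at any point, both explanations survive. I'll write "release" only if a separate measurement shows it happening at the step and in sufficient quantity. Failing that, I'll write "thermal change around the label".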